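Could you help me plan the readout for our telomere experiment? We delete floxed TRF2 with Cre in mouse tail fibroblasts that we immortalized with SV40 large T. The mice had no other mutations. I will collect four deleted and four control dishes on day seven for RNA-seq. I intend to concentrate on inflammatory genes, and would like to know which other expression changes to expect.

Large T fibroblasts retain p53, and inhibition that suffices for immortalization can give way under a week of telomere uncapping. An analysis treating them as null could miss a leading response. Expect Cdkn1a and the p53 target set to rise clearly, Mdm2 to rise by a less predictable amount, and growth to stop. Run Hallmark p53 enrichment on your ranked genes, and confirm that Mdm2 and Gdf15 support Cdkn1a, before explaining anything by p53 inactivation. Evidence on magnitude is thin, so measure it by qPCR against your control dishes.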